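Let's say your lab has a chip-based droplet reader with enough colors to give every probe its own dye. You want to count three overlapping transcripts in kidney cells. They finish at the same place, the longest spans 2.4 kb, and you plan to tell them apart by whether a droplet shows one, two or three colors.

Each color appears because a region was copied, landed in that droplet and amplified. Separate the regions by random priming, or miss one in a one-step reaction, and a long RNA looks short. Extra dyes won't restore it. So partition dilute cDNA made with SuperScript IV and a single gene-specific 3′ primer. That works for one liver transcript family on Bio-Rad equipment, but labs see different outcomes. On your chip, run a nearly intact synthetic transcript first, and compare Poisson-corrected integrity with electrophoresis. If it's far lower, recheck the standard, then rework the priming. If it agrees, count your kidney transcripts.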